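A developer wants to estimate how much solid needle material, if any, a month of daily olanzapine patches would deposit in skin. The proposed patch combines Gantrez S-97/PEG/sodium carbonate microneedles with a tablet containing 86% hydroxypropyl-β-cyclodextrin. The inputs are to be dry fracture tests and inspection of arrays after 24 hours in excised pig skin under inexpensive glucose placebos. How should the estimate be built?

The expected number of tips deposited is A × N × p, where A is the number of applications, N the needles per array, and p the fraction that detach.

Now consider what each input measures. A fracture test describes dry polymer. A placebo run describes polymer swollen beneath glucose. But p belongs to polymer that has spent a day beneath the dissolving drug tablet. These are not interchangeable: this Gantrez gel passes the first two tests, yet leaves tips in pig skin under olanzapine tablets of about 80% or more hydroxypropyl-β-cyclodextrin. The proposed inputs would wrongly set p to zero.

It follows that p must come from the actual pairing. Hold about five arrays under real tablets, and five under glucose as controls, in skin over 37 °C buffer for 24 hours. Withdraw them uniformly, count missing tips and embedded pieces under magnification, and divide missing tips by needles inserted for each group.

Since the design goal is p = 0, build the patch from citric-acid-crosslinked PVA/PVP, which retains its tips under these tablets, and base the estimate on that pair.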